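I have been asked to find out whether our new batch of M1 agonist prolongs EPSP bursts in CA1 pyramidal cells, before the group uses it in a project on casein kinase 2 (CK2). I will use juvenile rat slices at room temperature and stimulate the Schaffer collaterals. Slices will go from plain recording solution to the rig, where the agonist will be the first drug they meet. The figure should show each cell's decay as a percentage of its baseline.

Could a percentage of baseline conceal anything here? It can when slices have been soaking in a CK2 inhibitor. TBB and TMCB slow EPSP decay by themselves, and calling that slowed baseline 100% removes the shift from view. In TBB, an M1 agonist can even look inactive while still cutting somatic SK current by about half. Labs differ in what they find with these inhibitors, so anyone using them should compare raw decay with vehicle in their own slices.

My baseline, though, is recorded before any drug arrives. No inhibitor can have altered it, and I am asking only whether the agonist prolongs EPSPs. Each cell can serve as its own reference, so I will work as usual.

1. I will establish a current-clamp recording and choose a stimulus that gives a reliable burst below spike threshold.
2. I will collect about ten minutes of stable baseline, monitoring access resistance and membrane potential.
3. I will wash in the agonist and keep the same stimulation pattern. Membrane potential and EPSP size should stay similar, since both can affect decay.
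4. I will average sweeps from the end of the baseline and from an agonist window chosen in advance, then fit the decay after the last EPSP in the same way for both.
5. I will divide each cell's time constant in agonist by its baseline value and multiply by 100.
6. I will use a fresh slice for every recording, sample several animals, and report the mean with a confidence interval that accounts for cells sharing an animal.

An interval lying above 100% will support the conclusion that this batch prolongs EPSPs. That question needs neither an incubation comparison nor a separate SK current measurement. I will make the normalized figure as requested.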